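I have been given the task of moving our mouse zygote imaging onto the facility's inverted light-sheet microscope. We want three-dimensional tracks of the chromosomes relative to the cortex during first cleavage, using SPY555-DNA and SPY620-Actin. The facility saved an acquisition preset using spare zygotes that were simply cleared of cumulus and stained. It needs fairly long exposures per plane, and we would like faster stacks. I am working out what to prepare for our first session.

Faster stacks need more signal, and a different microscope will not put more dye into an embryo. The spares were still inside their zonae. Small as these probes are, zygotes reportedly stain far better with the zona gone, so I will try that before turning up the sheet.

I will watch a few at a time in acid Tyrode's, collect them as the coat dissolves, and immediately rinse them gently through KSOM. They will then spend 1.5 hours in 500 µL of oil-free KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, at 37°C in humidified 5% CO₂. I will wash and mount them in 1:1,500 of each dye before adding oil.

The preset could now saturate the camera, so I will rebuild it on stripped embryos, allowing for bright metaphase chromosomes. Only one laboratory's qualitative account supports the gain. Before promising a frame rate, I will compare background-subtracted signals from stripped and intact siblings at one unsaturated exposure, and check cleavage timing against unstained embryos of both kinds.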